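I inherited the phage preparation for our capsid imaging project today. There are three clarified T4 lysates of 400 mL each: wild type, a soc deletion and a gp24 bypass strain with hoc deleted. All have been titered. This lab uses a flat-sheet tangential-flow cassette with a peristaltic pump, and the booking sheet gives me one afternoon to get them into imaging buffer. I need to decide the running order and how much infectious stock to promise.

I should put the bypass strain lacking Hoc through gravity size exclusion. That combination can lose infectivity in hollow fibers, however dispensable Hoc seems in heat tests. The sparse evidence does not cover cassettes, but ours also pumps phage repeatedly past a membrane, and being retained does not mean surviving.

I will equilibrate Sepharose 4B in cool, near-neutral imaging buffer and pool void-volume peaks from several small loads. If the pool is too dilute, I will test gentle centrifugal concentration on an aliquot first.

The cassette needs a rehearsal with small portions of each strain, including wild type, at the real pressure, flow and pass count. I will plate replicates of the feed, exchanged sample, concentrate, permeate and rinse that day, along with an unpumped sample held in buffer equally long. Multiplying titer by volume and dividing by the feed total gives each fraction recovered. Mutant-specific loss beyond leakage, holdup and unpumped decline would suggest damage.

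I will promise quantities only after repeat runs. Good micrographs will not substitute for a final titer.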